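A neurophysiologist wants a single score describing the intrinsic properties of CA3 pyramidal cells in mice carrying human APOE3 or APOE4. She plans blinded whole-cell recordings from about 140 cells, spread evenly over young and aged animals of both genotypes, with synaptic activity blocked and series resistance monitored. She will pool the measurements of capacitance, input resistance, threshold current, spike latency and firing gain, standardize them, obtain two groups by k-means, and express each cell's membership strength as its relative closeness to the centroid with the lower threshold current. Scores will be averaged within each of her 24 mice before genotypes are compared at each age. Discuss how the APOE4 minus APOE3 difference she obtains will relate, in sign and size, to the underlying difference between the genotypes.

Your score depends on where the two centroids fall, so the first thing to consider is that k-means will split these cells even if they form a continuum. That would matter if you were claiming two cell types, but you only need two reference points for a continuous scale. To reverse your comparison, resampling would have to rotate the axis between them substantially or swap their labels. That is unlikely with about 140 cells and physically linked measurements, since smaller cells with higher input resistance generally need less current to fire. Your threshold current rule fixes the orientation, and pooling puts both genotypes and ages on the same scale.

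A second consideration is that the axis follows the main variation among cells, which need not match the genotype effect. An isolated change in firing gain could be underweighted, and opposing changes could cancel. A coordinated change in excitability, however, should move several of your variables along much the same direction that separates the centroids. Showing the five measurements beside the score will make any exception apparent.

Finally, relative closeness is bounded and nonlinear. It flattens near the ends and can drift back toward the middle for cells far beyond a centroid. Reversing the sign would require much of a group to lie in those extremes, which is unlikely when the centroids are fitted to these same, evenly sampled cells.

You should therefore expect the APOE4 minus APOE3 difference to have the sign of the underlying excitability difference at each age: positive if APOE4 cells are more excitable, negative if they are less so, and near zero if the genotypes are alike. Its size should grow with the true difference over moderate shifts and be compressed for large ones. Report it as a difference in a relative index, using the original measurements to convey physiological magnitude.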